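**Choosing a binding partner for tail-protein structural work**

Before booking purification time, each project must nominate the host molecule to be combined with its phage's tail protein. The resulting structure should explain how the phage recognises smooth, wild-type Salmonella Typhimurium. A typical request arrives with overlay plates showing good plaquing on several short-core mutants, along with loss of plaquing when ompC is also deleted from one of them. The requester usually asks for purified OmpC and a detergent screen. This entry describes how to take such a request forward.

Establish which molecule matters on smooth cells before purifying anything. Short-core mutants have also shed their O-antigen, and OmpC may be usable only because it is now uncovered. A sound structure could then describe an interaction that wild-type infection never uses. Such switching has been shown only narrowly, and its prevalence is unknown.

1. **Obtain ΔwaaB and its complemented strain.** These matter most, because they test the core's branch galactose, Gal II, with O-antigen still attached.
2. **Compare their silver-stained LPS with wild type.** A faint ladder would mean that proteins might still be exposed.
3. **Add ΔwaaL, and delete ompC from both it and wild type.** ΔwaaL has a full core without O-antigen, so these strains reveal whether OmpC matters only on rough cells.
4. **Determine efficiency of plating.** Divide smooth-mutant titres by the wild-type titre, and titres on truncations and other rough derivatives by the ΔwaaL titre. This keeps O-antigen loss from distorting the comparison.
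5. **Determine adsorption throughout, including on the original sensitive mutants.** Good plaques can coexist with poor attachment. Use 0.01 phage per cell for 20 minutes initially, and refine this with a wild-type time course. The bound fraction equals 1 − (supernatant titre / cell-free control titre).
6. **Pretreat phage with purified LPS.** Blocking of adsorption by wild-type and complemented LPS, but not ΔwaaB LPS, supports binding to Gal II.
7. **Select the partner from the smooth-cell results.** If ΔwaaB resists infection, complementation rescues it and blocking agrees, pursue core material containing Gal II. If smooth ΔompC resists infection, OmpC is justified, and both molecules may be needed. If both mutants remain sensitive, postpone the booking, since main-chain sugars and other proteins remain possible.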